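One way to reveal an RNA in living cells is to use a fluorescent protein that gets destroyed unless that RNA shields it. Make the protein too quickly, though, and cells glow even without the RNA, probably because the disposal machinery falls behind.

Brain organoid researchers meet something similar with a light-driven enzyme that makes the messenger cAMP. Placed in the cytosol as a negative control, it alters cell fate under prolonged illumination, just as it does in cilia. Sustained output possibly floods both compartments.

Either way, abundance seems to defeat the restraint that made the tool selective.

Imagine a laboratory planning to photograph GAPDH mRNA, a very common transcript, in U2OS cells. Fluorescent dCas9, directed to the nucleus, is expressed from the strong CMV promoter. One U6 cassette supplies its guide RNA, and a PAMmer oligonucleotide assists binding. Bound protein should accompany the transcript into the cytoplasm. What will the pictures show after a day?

Here dCas9 is the abundant tool, and guide makes it selective. Most molecules will probably get none. The cytoplasm may show only leaked background, resembling the control and falsely suggesting that the transcript cannot be labeled.

Turning production down helps, but this system also lets you increase the partner. Because one cassette can give no visible signal, put three to six on one plasmid, each complete from promoter to terminator. Where possible, make dCas9 doxycycline-inducible, choosing a dose that leaves nuclei visible and the cytoplasm dark when guide is omitted.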